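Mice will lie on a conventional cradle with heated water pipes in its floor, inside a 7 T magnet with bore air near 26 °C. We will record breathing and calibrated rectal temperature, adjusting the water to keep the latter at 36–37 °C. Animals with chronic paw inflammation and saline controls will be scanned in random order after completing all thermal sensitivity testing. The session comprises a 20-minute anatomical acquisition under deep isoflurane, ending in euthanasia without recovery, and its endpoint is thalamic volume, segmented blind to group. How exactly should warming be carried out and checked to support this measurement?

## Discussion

Thalamic volume is derived from tissue boundaries in an anatomical image, so warming matters only if it changes the anatomy, the contrast or the amount of motion, particularly if it does so differently between groups.

Rectal temperature is an imperfect guide to brain temperature. Under deep isoflurane, with heat supplied from below and the head in 26 °C air, the brain can run cooler than the core. That would matter for diffusion, perfusion or quantitative relaxation measurements. Here, a difference of a degree or two should alter relaxation times only slightly, and is unlikely to move segmented boundaries appreciably during 20 minutes. Both groups also share the same exposure.

A heated floor could warm the inflamed paw or alter its later sensitivity, but thermal testing is complete and the animals will not recover. Inflammation might change thermoregulation, although adjusting the water for each mouse compensates for this. Random order spreads any drift in cradle or scanner conditions across groups, and blinding protects the segmentation. Circulating water could produce image artefacts, but these should be evident on the localiser and are avoided by routine positioning. None of these offers a convincing route to a hidden volume difference.

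The planned warming is very likely adequate, so go ahead as usual. Prewarm the cradle with water at roughly 38 to 40 °C, place the mouse on a thin pad, and insert the lubricated, calibrated probe to a consistent depth and tape it in place. Begin acquisition once rectal temperature has settled at 36 to 37 °C and breathing is regular. Watch both continuously, log them every few minutes, and change the water temperature in small steps because the body responds with a lag. Brain thermometry and additional head heating are unnecessary for this endpoint.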